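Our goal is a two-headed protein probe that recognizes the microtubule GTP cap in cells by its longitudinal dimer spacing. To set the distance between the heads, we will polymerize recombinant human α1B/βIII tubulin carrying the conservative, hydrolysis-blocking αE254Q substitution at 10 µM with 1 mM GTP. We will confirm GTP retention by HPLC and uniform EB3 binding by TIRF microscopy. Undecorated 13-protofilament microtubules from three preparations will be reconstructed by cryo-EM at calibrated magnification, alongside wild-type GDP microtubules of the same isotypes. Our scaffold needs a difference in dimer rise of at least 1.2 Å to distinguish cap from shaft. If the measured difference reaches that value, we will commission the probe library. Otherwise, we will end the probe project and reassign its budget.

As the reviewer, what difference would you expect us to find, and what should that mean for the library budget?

The measurement itself should be able to resolve 1.2 Å. Calibrated magnification, matched isotypes and protofilament number, and three preparations address the main technical errors, while undecorated lattices avoid spacing changes imposed by a binding partner.

My concern is what sets the spacing being measured. Residue 254 of α-tubulin lies at the longitudinal interface, against the nucleotide of the neighboring dimer. Replacing glutamate with glutamine preserves size but removes a charge from the very contact whose geometry determines the rise. The reconstruction will therefore report the combined effects of retaining GTP and altering that contact. The substitution could let the interface compact with GTP still present, concealing a real difference, or hold it open further than a native cap does.

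Neither validation separates these possibilities. HPLC establishes which nucleotide is bound, but says nothing about conformation. EB3 binds between protofilaments and is sensitive to twist and local geometry. It can bind compacted lattices and promote compaction itself, so uniform decoration does not show that the undecorated polymer has native cap spacing.

If the mutant adopts the conventional expanded state, I would expect a rise near 83.5 to 84 Å against roughly 81.5 to 82 Å for GDP, a difference of about 2 Å. I have limited confidence that this particular mutant will do so, and a difference near zero would not surprise me. I am much more certain that neither outcome alone establishes the spacing of a wild-type cap. The proposed rule could thus cancel a workable probe or buy a library built to the wrong distance.

I recommend holding the library budget, without spending or reassigning it on the E254Q result. The decision should rest on one added measurement, the rise near growing wild-type ends compared with the shafts of the same microtubules, frozen during assembly in GTP. This will require many ends, because caps are short and contain mixed nucleotide states, but axial spacing does not require an atomic map. Commission the library if that difference convincingly reaches 1.2 Å, and end the project if its uncertainty excludes that value.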